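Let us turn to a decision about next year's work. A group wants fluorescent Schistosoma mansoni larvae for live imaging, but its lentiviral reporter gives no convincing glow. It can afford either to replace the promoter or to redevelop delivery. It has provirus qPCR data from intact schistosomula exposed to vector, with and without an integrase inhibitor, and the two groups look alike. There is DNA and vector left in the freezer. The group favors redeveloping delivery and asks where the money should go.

Notice that the inhibitor was given to intact schistosomula. In these larvae, you should expect about the same provirus signal with an antiretroviral as without it, sometimes more, even when integration has occurred. The group could spend a year repairing delivery that already works. Changing drug class is unreliable too, because AZT and nevirapine can also leave the signal undiminished, and nevirapine needs no activation. The cause is unknown, and the evidence comes from a single laboratory, so modest inhibition remains possible.

Here is how to reach a sound decision.

First, expose fresh larvae to active, DNase-treated vector or a matched dose heated at 65°C for two hours. Measure early and late vector cDNA at 24–48 hours. The heated group should sit near background.

Second, preamplify between the vector and abundant host retrotransposons with two independent anchor sets, then run vector-specific qPCR. Relative provirus equals preamplified copies divided by copies in equally diluted, unamplified DNA. Active vector should clearly exceed heated vector.

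Third, sequence the junctions, because heating cannot rule out DNA carried in by intact particles. Keep reads containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Remove duplicates and merge sites within 250 bases.

Fourth, list separately the junctions where the terminal CA of the long terminal repeat directly meets host DNA. That is the mark of integrase. Expect a small minority, very roughly one in ten. The others may include recombination or library artifacts, so total signal is not a count of intact proviruses.

Fifth, treat any drug arm as exploratory, and check the same stocks in mammalian cells. Inhibition there vouches only for the reagents.

Now allocate the money. If heating abolishes the signal and authentic junctions appear, investigate expression, including the promoter, since integration does not guarantee a glow. If the signal survives heating or junctions are missing, suspect plasmid carryover or unintegrated DNA, and work on preparation and delivery first.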